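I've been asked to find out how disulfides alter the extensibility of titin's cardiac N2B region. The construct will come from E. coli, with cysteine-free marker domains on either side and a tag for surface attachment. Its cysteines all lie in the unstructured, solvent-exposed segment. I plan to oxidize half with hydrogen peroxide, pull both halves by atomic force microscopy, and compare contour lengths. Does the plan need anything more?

Peroxide alone does fall short with cysteines buried inside folded titin domains, as in I65–I70, where I would add copper. Mine sit in an unstructured segment open to solvent, and peroxide by itself is an established way to join such pairs. Copper would only bring a needless risk of damage. I also won't follow the oxidation with TCEP, which would remove the exposed bonds I want to measure. I'll go ahead with ordinary peroxide treatment, clear the reagent by size exclusion, and compare the contour lengths as planned.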